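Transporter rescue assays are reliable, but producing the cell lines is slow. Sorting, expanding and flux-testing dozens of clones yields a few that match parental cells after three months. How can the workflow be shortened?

I'd replace clone screening with pools expressing the transporter at near-endogenous levels. Most clones probably fail because their dose is wrong, so controlling it upfront could bring you down to four to six weeks.

1. Transduce the knockout with lentivirus at an MOI of 0.3 or less, so most positive cells carry one copy. Use a modest promoter such as PGK, with a validated fluorescent fusion or an IRES reporter.
2. After about a week, sort three or four narrow expression bins, favoring the dim end. Collecting 50,000 or more cells per bin saves weeks of expansion.
3. Compare transporter abundance with parental cells by immunoblot or surface staining, and check localization. Choosing by expression also avoids the circularity of picking whichever cells give the desired flux.
4. Flux-test the best two pools alongside parental, empty vector and transport-dead controls, freezing stocks at the same time.

If the acceptable range is narrow or the protein is toxic, use a doxycycline-inducible pool and titrate, including an uninduced sample because leak may suffice. For many variants, a Flp-In or Bxb1 landing pad repays its setup time. When native regulation matters, repair the endogenous locus, though that is slower.

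Should you still need clones, sort single cells from the best bin in parallel and flux-test only the handful with matching expression.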